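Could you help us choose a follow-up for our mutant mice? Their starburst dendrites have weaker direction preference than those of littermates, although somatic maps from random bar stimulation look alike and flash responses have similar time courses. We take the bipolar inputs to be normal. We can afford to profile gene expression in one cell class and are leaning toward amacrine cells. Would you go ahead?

Keep bipolar cells on your shortlist. Modeling indicates that inputs sharing one time course can build substantial selectivity from unequal sizes, orientations or surrounds. Your mutants could have lost that arrangement while their pooled maps stayed ordinary.

First, map glutamate responses terminal by terminal in both genotypes, using random bars at several angles. Compare gradients of width, orientation, surround and timing along the dendrite, accounting for cell and animal. If the summed input fits predict the weaker tuning on separate motion trials, include bipolar cells in your follow-up. Altered inhibition remains possible either way.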